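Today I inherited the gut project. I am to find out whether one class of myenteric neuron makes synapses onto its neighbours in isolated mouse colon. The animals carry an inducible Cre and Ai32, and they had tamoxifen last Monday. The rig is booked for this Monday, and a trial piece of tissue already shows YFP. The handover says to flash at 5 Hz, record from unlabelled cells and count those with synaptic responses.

I first need evidence that light fires the labelled neurons, and YFP cannot supply it. A week after induction there may be too little opsin, making connected cells look unconnected. I will move the booking to at least three weeks after tamoxifen. That figure comes from one spinal line and may not transfer to gut, so I will track photocurrent against days since dosing. Nor can I assume 5 Hz works. I will count spikes at 0.1, 2, 5 and 10 Hz under our lamp, then map at a rate the cells reliably follow.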